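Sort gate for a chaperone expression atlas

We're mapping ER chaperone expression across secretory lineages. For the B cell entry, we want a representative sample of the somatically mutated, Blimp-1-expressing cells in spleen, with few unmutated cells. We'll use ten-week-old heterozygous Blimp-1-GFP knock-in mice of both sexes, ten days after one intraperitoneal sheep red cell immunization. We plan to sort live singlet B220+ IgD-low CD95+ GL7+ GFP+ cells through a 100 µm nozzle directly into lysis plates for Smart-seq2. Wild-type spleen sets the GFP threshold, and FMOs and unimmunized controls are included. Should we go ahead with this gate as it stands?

It helps to ask separately whether the cells inside this gate are the right kind and whether the right kind mostly fall inside it. On the first count, day ten after sheep red cells gives well-developed germinal centres, and many CD95+ GL7+ cells will carry mutations, though still only a few each. Purity should be reasonable.

The reporter is a smaller worry than it might seem. The knock-in disrupts one Prdm1 allele, but heterozygotes make functional plasma cells and GFP tracks their maturation. Your wild-type threshold handles autofluorescence, and a 100 µm nozzle is gentle enough for large secretory cells.

Coverage is where I get stuck. As B cells raise Blimp-1, they shut down the germinal centre programme, lose GL7 and reduce B220. Requiring those markers together with GFP selects a rare, mostly GFP-dim transitional population. Their descendants keep the mutations, express much more Blimp-1 and accumulate as plasmablasts and plasma cells outside your gate. Those probably make up most of the population you say you want. The omission bears directly on your measurement, because XBP1-driven ER expansion and the rise in BiP, GRP94 and the disulfide isomerases progress with that same maturation. You would risk substantially understating chaperone expression, and none of your staining controls would flag it.

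Simply taking every GFP+ cell creates the opposite difficulty, since spleen contains many unmutated extrafollicular and natural IgM secretors, plus some Blimp-1-expressing T cells. No surface marker reports mutation reliably, and gating on switched isotypes would lose mutated IgM cells. Fortunately, Smart-seq2 reads full-length transcripts, and immunoglobulin message is abundant in these cells, so you can determine mutation status directly.

I would change the gate, and I'm confident the present one is unrepresentative. Index-sort live singlet GFP+ cells with T and myeloid cells excluded, recording B220, GL7, CD95 and CD138 without requiring them. Then reconstruct each cell's V regions and retain the mutated ones, collecting extra plates to allow for those discarded.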